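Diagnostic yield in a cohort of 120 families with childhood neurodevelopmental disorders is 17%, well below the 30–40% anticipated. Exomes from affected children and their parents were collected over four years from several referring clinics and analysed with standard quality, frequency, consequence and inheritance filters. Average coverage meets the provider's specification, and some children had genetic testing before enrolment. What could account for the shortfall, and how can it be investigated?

The likeliest explanation is case selection, possibly compounded by analytical losses. Yields of 30–40% depend on the population tested, and earlier panels or exomes remove the easier diagnoses. Milder presentations and isolated autism also yield less. You have about 20 diagnoses against an expected 36 to 48, so chance alone is unlikely.

Start by splitting yield by prior testing, phenotype, clinic, year and capture kit, remembering that subgroups will be small. Normal yield in previously untested, severely affected children points to selection, while a dip in one batch suggests a technical cause.

If yield is low throughout, suspect the filters. Verify sex and relatedness, run known positives through blind, and count coding de novo variants, which should average one to two per child. Rerun allowing uncertain parental genotypes, parental mosaicism, incomplete penetrance and imprinting. Check coverage of relevant exons in all three relatives, because averages hide gaps. A missed parental call can also hide a compound heterozygote, though this is unlikely to explain the whole gap. For any affected siblings, build pairs from their shared variants first, and inspect the parents' reads before rejecting a variant called in neither.

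Outdated interpretation and missed variant classes come next. Reanalyse everyone with current gene lists, ClinVar and updated phenotypes, add copy number calling, and check that your benchmark counted diagnoses as strictly as you do. For families still unsolved, consider fragile X and methylation testing where appropriate, followed by genome sequencing.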